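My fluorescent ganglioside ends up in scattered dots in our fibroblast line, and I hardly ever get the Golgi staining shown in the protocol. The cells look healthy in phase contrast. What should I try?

Try a longer chase with less probe first. The dots are probably endosomes, and the lipid may not have reached the Golgi yet. Assuming it's a BODIPY analog, label with 1 to 2 µM BSA complex for 30 minutes on ice, wash, and chase at 37°C in serum-free medium for 30, 60 and 120 minutes. Strip surface label with cold 5% defatted BSA, using six 10 minute washes, and image live. Check that the medium really reaches 37°C, since cooler cells hold lipid in endosomes.

Next, check that your probe matches the protocol's. Gangliosides often give weaker Golgi staining than LacCer, and the dye and acyl chain strongly affect sorting. Long saturated chains tend to favor late endosomes, so dots may be the correct result for your analog. If so, switch to the short-chain BODIPY FL C5 version.

The third possibility is cholesterol loading, which diverts glycosphingolipids to late endosomes and lysosomes even in cells that look healthy. Use cultures at 50 to 70% confluence and try 24 to 48 hours in lipoprotein-deficient serum. If these are patient cells, include a normal line, because this pattern is typical of several lipid storage diseases.

To separate these in one session, run the time course with 50 nM LysoTracker Red, alongside dishes labeled with BODIPY-LacCer and BODIPY-ceramide. Ceramide shows what the Golgi should look like in your cells. Dots that give way to a perinuclear ribbon mean timing was the problem. If LacCer reaches the Golgi and your ganglioside doesn't, it's the probe, whereas both staying in LysoTracker-positive dots points to the cells. Include a dish without LysoTracker, because concentrated BODIPY also emits red.

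Keep one dish on ice, too. Dots there suggest aggregates, so remake the complex and spin it hard before use. An unlabeled dish will reveal autofluorescent granules, which are common in older fibroblasts.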